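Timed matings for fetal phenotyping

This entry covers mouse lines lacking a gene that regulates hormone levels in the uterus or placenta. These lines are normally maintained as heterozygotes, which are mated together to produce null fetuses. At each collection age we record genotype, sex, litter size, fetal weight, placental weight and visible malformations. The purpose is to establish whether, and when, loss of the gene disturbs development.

1. Alongside the intercrosses, mate wild types together for every collection age, using same-colony breeders matched for age and parity. Intercross wild types have mutant mothers and neighbors, so they may themselves be delayed or malformed.
2. Keep the two wild-type groups separate, because pooling blurs that shared effect.
3. Compare nulls with wild-type littermates to measure the fetal genotype effect.
4. Compare those littermates with offspring of wild-type parents, counting dams as replicates, because litter-wide effects cancel within litters. Evidence comes from one gene on one background, so measure this difference in each line.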